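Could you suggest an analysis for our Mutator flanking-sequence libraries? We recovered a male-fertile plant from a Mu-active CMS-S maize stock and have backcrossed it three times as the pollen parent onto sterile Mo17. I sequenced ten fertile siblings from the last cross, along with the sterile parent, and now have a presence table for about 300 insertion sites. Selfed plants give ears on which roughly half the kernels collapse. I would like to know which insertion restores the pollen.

Remove the sterile parent's insertions, then keep every site found in at least eight of the ten siblings.

Demanding all ten is risky because mutations at many loci restore CMS-S pollen, and every backcross selects for new ones. A sibling can be fertile without having inherited your restorer, however deeply you sequence it.

At an exception rate e, a perfect-match filter loses the gene with probability 1 − (1 − e)^10, about 40% if e is 0.05. Two absences is the smallest allowance giving over 95% binomial retention, and it admits only about 5% of unlinked insertions heterozygous in the father alone. The true rate is poorly known, so revise it as you genotype.

Rank the survivors, keeping near misses even if some sites score ten, and type them in a larger family. Confirm noncarriers by PCR and cross each with a known CMS-S heterozygous carrier. Normal kernels indicate a different restorer and leave the candidate standing, while about half collapsed kernels count against it. Finally, separate linked sites with recombinants and confirm the gene with independent alleles.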